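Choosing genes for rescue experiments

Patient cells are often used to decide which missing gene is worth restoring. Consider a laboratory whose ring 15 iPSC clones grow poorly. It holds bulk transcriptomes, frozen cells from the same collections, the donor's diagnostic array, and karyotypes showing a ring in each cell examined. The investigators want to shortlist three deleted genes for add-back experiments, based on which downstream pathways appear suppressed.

The shortlist depends on knowing what each clone lacked when sampled. Rings can shed further segments in iPSCs despite stable donor cells and consistent banding, so an apparent downstream target on chromosome 15 may itself be deleted. Before ranking, run SNP arrays on every clone's matching frozen cells. Calculate segment dosage from the calibrated log2 ratio L as C = 2 × 2^L, and compare it with the donor profile. Base the shortlist on clones that retain the patient's dosage, or the rescue may address a defect acquired in culture.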